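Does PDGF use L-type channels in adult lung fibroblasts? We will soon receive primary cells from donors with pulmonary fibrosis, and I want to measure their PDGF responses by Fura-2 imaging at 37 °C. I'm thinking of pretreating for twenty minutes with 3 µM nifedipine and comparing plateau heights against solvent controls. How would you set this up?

Find out what nifedipine does by itself before using it as a pretreatment. In WI-38 foetal lung fibroblasts at 23 °C, 1 µM raises the Fura-2 signal on its own. That isn't established for adult or fibrotic cells, 37 °C or your dose, so treat it as something to check for. If it happens before you start imaging, your plateaus will be measured from different starting states, and a difference need not mean block. Real block could also be masked.

**Watch the addition.** Acquire two minutes without drug, then twenty minutes with fresh, light-protected 3 µM nifedipine, using the illumination planned for the experiment. Give sister coverslips matched solvent. Close each run with PDGF so that you know a flat trace came from responsive cells.

**Act on what you see.** A solvent response means that your vehicle or bath exchange needs fixing first. A rise with nifedipine only means that you should stop using it here. This won't distinguish a signalling effect from an ultraviolet breakdown product, both of which are only candidate explanations. If both traces are level, keep nifedipine for the next stage.

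**Depolarise.** Start with about 50 mM KCl, taking out equimolar NaCl. A negative result at 20 mM could simply reflect too weak a stimulus. If nifedipine was silent and blocks the entry at your dose, timing and imaging settings, go ahead with your original design.

**Confirm any entry.** With nifedipine excluded, use a structurally unrelated L-type blocker, first alone, then against KCl, then against PDGF. Regard this as a sensible first attempt, since it isn't a validated protocol for your cells.

**Look elsewhere if KCl does nothing.** Remove and restore Ca²⁺, with 20 µM RN-1734 to probe TRPV4 and 20 µM BTP-2 to probe store-operated entry.

Whichever blocker you end up with, conclude that PDGF uses L-type channels only if that drug is inert alone and reduces the responses to both stimuli.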